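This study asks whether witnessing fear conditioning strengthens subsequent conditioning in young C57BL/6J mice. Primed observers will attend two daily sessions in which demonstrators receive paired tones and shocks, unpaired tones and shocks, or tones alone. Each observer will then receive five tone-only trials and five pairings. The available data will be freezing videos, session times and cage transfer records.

The usual first choice would be to house observers singly for a day to sharpen their social interest, then average freezing across trials. However, that much isolation can weaken their later acquisition, and averaging obscures where the loss occurs.

We will therefore maintain groups of about four for two to four weeks and return observers to them overnight. Separation will be confined to procedures, including about 15 minutes before testing. Cage records will be checked before unblinding, and any observer left alone overnight will be reported separately.

Freezing will equal 100 times immobile seconds divided by scored seconds, which are 30 for tones alone and 28 before each shock. Trials 1–6 will index socially acquired fear. The primary contrast will compare paired and tone-only conditions on trials 7–10, accounting for cage. The unpaired condition will assess nonassociative effects, and a pilot will set a shock level that avoids ceiling freezing.

Because evidence on housing is slight, any estimate of isolation's cost will require a separate test of the housing-by-observation interaction.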